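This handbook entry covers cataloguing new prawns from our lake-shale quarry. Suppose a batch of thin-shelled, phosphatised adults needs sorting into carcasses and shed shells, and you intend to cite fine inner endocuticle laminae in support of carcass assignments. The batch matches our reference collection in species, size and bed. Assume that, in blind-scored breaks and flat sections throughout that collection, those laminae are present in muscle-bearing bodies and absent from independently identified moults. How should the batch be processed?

The reference moults consistently lack inner laminae that the carcasses retain. Thin-shelled prawn moults can keep those laminae and so be miscounted as deaths, but the criterion is already validated for this material.

1. Image existing breaks by electron microscopy at the reference body positions, so that the comparison is like for like.
2. Score only edges that expose the inner endocuticle, because that is where the groups differ.
3. Where the fine inner laminae are present, cite them as usual in support of a carcass assignment.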